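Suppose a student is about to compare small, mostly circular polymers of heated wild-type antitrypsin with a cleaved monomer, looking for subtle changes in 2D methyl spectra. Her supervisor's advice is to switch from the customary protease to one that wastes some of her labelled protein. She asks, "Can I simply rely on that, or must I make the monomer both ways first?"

She can rely on it, provided the enzyme is chymotrypsin, because hers are exactly the polymers for which the advantage is established. The customary Glu-C opens the loop at P5–P4, and that choice displaces peaks near the bottom of sheet A. You would think you had found where subunits touch. Open the loop at P1–P1′ with chymotrypsin, and monomer and polymer superimpose almost exactly. She has no need to demonstrate that again. She should digest with chymotrypsin, write off what becomes covalent complex, purify the monomer and record it under the polymer's conditions.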